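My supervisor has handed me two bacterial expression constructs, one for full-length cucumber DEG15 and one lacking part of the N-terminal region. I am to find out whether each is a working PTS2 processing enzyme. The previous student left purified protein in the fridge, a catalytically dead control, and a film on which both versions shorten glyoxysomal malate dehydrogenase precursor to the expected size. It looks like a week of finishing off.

I first need to ask what else could produce that film. An ordinary protease could, because this precursor is unusually easy to cut at its natural junction. So could DEG15 acting as a general protease. A blank lane with the dead control would tell me who did the cutting, but nothing about selectivity. My verdict has to rest on thiolase and glyoxysomal citrate synthase.

I will translate both as radiolabelled precursors and spin out aggregates for 20 minutes at 50,000 × g. Malate dehydrogenase can come along just to show that the enzyme cuts something. The fridge stocks have probably degraded, so I will purify new protein and check it on a gel that day.

Each reaction gets 10 µL of enzyme and 10 µL of substrate, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. I will hold them at 30°C and sample after three hours and the next morning. I need buffer-only lanes, dead-enzyme lanes and mature size standards. These conditions have not been validated, so I will try to obtain plant-derived dimer to prove my substrates cleavable and show how much conversion to expect. In separate tubes, 0.13% β-casein at 30°C, sampled immediately and at 4 and 24 hours, will reveal indiscriminate digestion.

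I am fixing the rule now. A version passes only if both deciding precursors give clean mature bands that the negative controls lack. Less cleavage with chelators would be reassuring. Cutting malate dehydrogenase alone is a failure.

Even the full-length protein may fail when made in bacteria, and I cannot count on calcium and calmodulin to rescue it. That would leave the deletion's effect unknown. I would then put both versions, targeting signals intact, into deg15 knockout plants and blot for precursor and mature thiolase and malate dehydrogenase, which is trustworthy in vivo. Before calling either version inactive, I would confirm that its protein accumulates, since a transcript cannot rule out instability.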